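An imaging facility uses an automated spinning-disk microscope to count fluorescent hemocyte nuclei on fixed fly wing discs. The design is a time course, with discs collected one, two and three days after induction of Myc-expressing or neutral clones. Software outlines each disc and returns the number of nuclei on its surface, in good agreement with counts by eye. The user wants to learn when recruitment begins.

Even perfect software reports N = aL + bR, where L counts loose cells, R counts recruits, and a and b are the fractions surviving preparation. Without washing, variable L obscures R. Harsh washing sends both fractions toward zero. Recruits apparently hold tighter, so moderate washing shrinks a faster than b. Unequal retention therefore supplies the signal.

Image controls and known recruiting discs after zero to five gently rotated 10-minute washes. Confirm that they separate, since labs' findings differ. Adopt the number giving low, steady controls with positives still populated, typically three or four, throughout a fresh time course.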